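Someone running a pull-down would assume that cold and protease inhibitors preserve the bait. From my reading, a truncated bait can still disappear during the hours on beads, possibly through the proteasome. Its poor catch then wrongly suggests that the missing region does the binding.

I also read that DNA primers, cooled for digestion beside an active polymerase, pair up and get extended into digestion-resistant dimers. In each case, chemistry carries on during a step meant for something else.

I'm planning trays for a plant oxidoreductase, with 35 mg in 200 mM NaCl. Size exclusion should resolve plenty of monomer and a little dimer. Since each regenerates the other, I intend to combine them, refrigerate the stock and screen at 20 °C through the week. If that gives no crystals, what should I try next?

My refrigerated stock is that unattended reaction, with monomers pairing as the primers do. Its composition may drift, and no tray will test either species alone, so I could wrongly blame the construct. I have no enzyme to block or remove, but I can choose when to separate.

A small dimer peak can become the larger one after several days at 4 °C. I'll keep half the stock at several mg/mL, run it daily for at least three days, and fractionate when the ratio plateaus. The evidence is thin, but only one species may crystallize, and only while fresh. Both pools will go straight into identical screens, with leftovers flash-frozen.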